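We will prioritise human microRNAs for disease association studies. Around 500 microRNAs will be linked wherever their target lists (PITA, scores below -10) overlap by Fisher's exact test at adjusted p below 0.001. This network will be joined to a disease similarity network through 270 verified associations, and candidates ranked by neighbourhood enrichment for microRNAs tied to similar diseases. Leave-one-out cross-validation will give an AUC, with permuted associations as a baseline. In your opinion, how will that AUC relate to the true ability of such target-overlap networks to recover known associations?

Let's start with what a microRNA actually does. It sits in Argonaute, samples transcripts and lingers where its seed finds an accessible match. It never meets many of its predicted targets, because they aren't expressed in the same cell. So our edges mostly record similar binding preferences, and we should ask whether that depends on having chosen PITA.

Another algorithm would certainly give different gene lists. But we use only the overlap between lists, and two microRNAs with the same or similar seeds will share targets under almost any predictor. To change our answer, switching algorithms would have to rewire the particular neighbourhoods that carry the disease signal. Weak edges will come and go, while the strong, seed-driven ones should largely persist. We would therefore expect a modest shift in AUC, with the same overall conclusion. Rebuilding the network with TargetScan would measure that shift.

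Next, let's hide one association and see what brings it back. Often it will be a family member linked to the same disease. Is that leakage? The edge came from sequence, without reference to disease labels, and relatives really do repress shared targets, so this is the mechanism we set out to use. It would flatter us if we claimed to predict unstudied families, especially since the 270 associations favour well-studied microRNAs. Our question, though, is about recovering known associations. Provided the hidden link is removed from all scoring, and the permutations preserve each microRNA's and disease's number of associations, the baseline also shows how much popularity alone buys us.

So we should expect the AUC to be a reasonable estimate of how well such target-overlap networks recover known associations, with no large distortion from choosing PITA. Its margin over the permuted baseline is the evidence for disease-specific information. Performance on entirely new families is a separate quantity, probably lower, which we could estimate by holding out whole families.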